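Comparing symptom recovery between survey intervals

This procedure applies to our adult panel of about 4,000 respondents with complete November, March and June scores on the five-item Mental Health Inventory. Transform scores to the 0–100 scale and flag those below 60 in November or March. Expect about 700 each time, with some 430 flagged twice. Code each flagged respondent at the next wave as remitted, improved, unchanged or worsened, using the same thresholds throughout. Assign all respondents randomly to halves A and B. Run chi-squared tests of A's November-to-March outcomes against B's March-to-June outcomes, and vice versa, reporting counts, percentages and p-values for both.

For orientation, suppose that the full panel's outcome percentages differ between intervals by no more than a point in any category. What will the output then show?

Each of your tests will compare about 350 flagged people with about 350 others. The split keeps the 430 twice-flagged respondents from appearing on both sides of a test. Your figures imply about 39% remission (270 of 700), for which the test assumes a standard error of roughly 3.7 points on the difference. A full-panel gap of one point is small beside that.

Could an unlucky split create a difference anyway? With the full-panel results fixed, reallocating people moves each comparison with a standard deviation of only about 2.6 points, adjusted slightly by the overlap between intervals. That is about half the variance the test allows for. Chi-squared should therefore typically be around 1 to 2, against the 7.8 needed for significance on three degrees of freedom. I would roughly estimate that 1% of splits or fewer would cross that line, so the split will affect the exact p-values but is very unlikely to change the conclusion.

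The two tests are also closely linked. Whatever A gains by chance, B loses, so the two differences must average to approximately the full-panel difference. If one comparison shows remission three points higher in the first interval, the other will show it about three points lower, give or take twice the small full-panel gap. That reversal is a consequence of the arithmetic and says nothing about recovery.

You should see two non-significant tests, with p-values most often around 0.4 to 0.9 and broadly similar to each other. Each group will have roughly 135 remitted out of 350, and category percentages will differ by a few points, generally in opposite directions in the two comparisons. Report that recovery was similar across the intervals, using the full-panel percentages to show how similar, and present the tests as two views of the same data, since they are not independent confirmations.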